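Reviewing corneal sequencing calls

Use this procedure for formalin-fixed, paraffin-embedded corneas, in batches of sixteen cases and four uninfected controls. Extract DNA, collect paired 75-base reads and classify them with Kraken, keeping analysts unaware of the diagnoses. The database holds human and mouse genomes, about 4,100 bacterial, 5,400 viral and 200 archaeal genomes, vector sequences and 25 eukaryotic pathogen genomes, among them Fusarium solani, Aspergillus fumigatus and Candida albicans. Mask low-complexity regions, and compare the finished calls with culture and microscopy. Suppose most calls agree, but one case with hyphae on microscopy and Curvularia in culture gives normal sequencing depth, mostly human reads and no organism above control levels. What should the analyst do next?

Hyphae in the tissue and a positive culture give me two reasons to believe a fungus was present, so I first want to know whether this pipeline could have named it. Kraken relies on exact matches, typically of about 31 bases, to its references. There are only 25 eukaryotic pathogen genomes here, and Curvularia is not among those named. It belongs to a different class from Fusarium, Aspergillus and Candida, so very little of its genome would match theirs exactly. Without a close relative in the database, almost all its reads would be unclassified, with a few conserved fragments scattered among other fungi. That could remove essentially the whole signal. Mostly human reads are no argument against this, since even 0.1% of ten million reads is ten thousand.

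I also wonder whether the fungal DNA reached the library. Melanised walls resist lysis, formalin damages DNA, and deeper sections can miss a focal infection. Normal depth only shows that host DNA sequenced well. These losses are plausible, but they would have to be nearly complete, whereas a missing reference explains the result by itself and can be checked without using more tissue.

I would have the analyst check the database manifest and mark the case as unresolved, keeping the original blinded call on record. Next, add contamination-screened Curvularia genomes within a broader fungal set, including Bipolaris, Exserohilum and Alternaria, and rerun all sixteen cases and four controls. Aligning this case's non-human reads directly to Curvularia provides a useful cross-check. I expect reads spread across that genome, well above control levels, supporting a genus-level call reported as a post-unblinding finding. Only if that search is negative would I stain adjacent sections for hyphae, re-extract with mechanical disruption and try a short-amplicon fungal ITS PCR.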